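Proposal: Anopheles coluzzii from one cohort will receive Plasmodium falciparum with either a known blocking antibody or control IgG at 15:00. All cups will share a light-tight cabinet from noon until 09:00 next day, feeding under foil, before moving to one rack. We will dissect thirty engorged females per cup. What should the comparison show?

Review: Special housing around an exposure can imitate a treatment effect if one group gets more of it. Darkness over this period raises oocyst prevalence and intensity in An. coluzzii, for unknown reasons, even with feeding time and meal size alike. Dark controls paired with lit test cups could therefore show false blocking.

Here, though, both groups share the whole dark period and the rack afterwards, which is the standardisation required. Expect fewer oocysts with the antibody, and read the reduction as blocking. Run it as written, calculate 100 × (1 − treated/control) for prevalence and intensity, and report whether controls reach 50% prevalence and five oocysts per midgut.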